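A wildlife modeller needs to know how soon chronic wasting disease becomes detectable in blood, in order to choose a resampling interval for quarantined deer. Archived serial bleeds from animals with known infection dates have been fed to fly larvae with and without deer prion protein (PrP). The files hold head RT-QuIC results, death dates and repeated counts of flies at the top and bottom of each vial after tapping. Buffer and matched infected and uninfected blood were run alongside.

An onset estimate inherits every error in the calls on individual bleeds, so begin with what exposure produces. Infected brain causes seeding and toxicity in PrP flies, whereas infected blood causes toxicity without detectable seeding. Dating onset by fly RT-QuIC could therefore imply that blood never turns positive. The calls must come from toxicity.

Score each fly 1 at the top, one half in the middle and 0 at the bottom. Averaging over N flies gives:

PI = (N + top − bottom)/(2N).

Ageing lowers this index, so fit PI = a + b × age for each vial. Blood may have effects of its own, so subtract its matched control:

D = mean b(sample) − mean b(uninfected blood).

Prion toxicity requires PrP. A presumptive positive therefore needs D significantly below zero in PrP flies, with no such difference in non-PrP flies. Shorter survival adds support.

Bracket detectable onset between each deer's first positive bleed and the preceding one. Early effects are weaker and the evidence rests on few donors, so check the rule on blinded known samples before basing quarantine intervals on it.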